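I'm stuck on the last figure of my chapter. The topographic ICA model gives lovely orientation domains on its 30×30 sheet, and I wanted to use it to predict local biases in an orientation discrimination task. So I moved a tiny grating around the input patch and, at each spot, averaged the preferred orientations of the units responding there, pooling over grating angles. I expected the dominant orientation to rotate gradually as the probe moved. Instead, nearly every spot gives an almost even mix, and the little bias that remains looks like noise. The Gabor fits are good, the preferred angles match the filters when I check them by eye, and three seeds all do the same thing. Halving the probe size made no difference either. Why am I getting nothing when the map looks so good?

Your map is smooth across the sheet, but your probe moves across the image, and topographic ICA doesn't tie those together globally. Units responding at one image location can sit in many different orientation domains. ICA also has to represent every orientation at every location to encode the patch, and the topographic term mostly decides where those filters sit on the sheet. An even mix is therefore what I'd expect from a working model, whatever the seed or probe size.

You can check this with the fits you already have. Color the sheet by each Gabor's x center and then its y center, and mark the units responding to one probe. Several separate islands would show that you are averaging across unrelated domains. Then plot the centers in image coordinates, colored by preferred orientation, without smoothing. If the colors are intermingled, there is no gradual rotation for the probe to find. To quantify that, compare the orientation similarity of neighbors in the image with shuffled labels, and confirm that the test detects synthetic domains with your unit count, patch size and realistic position scatter.

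If that plot does show patches, suspect the averaging. Use a response-weighted circular mean of doubled angles, take energy across grating phases, and exclude weak responders. Compare the resulting vector length with about 1,000 shuffles of the orientation labels, staying away from the patch edges, where truncated filters create biases of their own.

To get a rotating bias, you would need to impose retinotopy, for instance by confining each filter to a window set by its sheet position, and have the probe activate less than one orientation cycle. That builds in the uneven coverage, so present it as an assumption. Even in real V1, a point stimulus typically recruits about a full set of orientations. Reading out from one small sheet neighborhood would also give biases, but as a hypothesis about the decoder.

For the chapter, I'd show the sheet map, the same units in image space, and the bias against its shuffled baseline. If the colors are intermingled, that supports a useful conclusion: this model's domains do not carry over into visual space. It leaves open whether real columns produce local perceptual biases, because primate V1 has the smooth retinotopy that this sheet lacks. If you need a task prediction from the model, add discrimination thresholds from Fisher information at each location, under a stated noise model.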